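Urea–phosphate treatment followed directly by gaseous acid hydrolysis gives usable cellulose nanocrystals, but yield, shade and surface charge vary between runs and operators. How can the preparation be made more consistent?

Start by controlling how much urea reaches the acid. Undercured, unwashed fibre can blacken almost instantly and irreversibly in HCl gas, even if it looks dry and white, apparently from urea or its breakdown products. Leftover urea and salts also take up HCl, so variable carryover can shift both yield and shade. Either add a wash, as in the starting settings below, or keep your direct route and cure to completion.

1. Wash to a measured endpoint. Rinse the cured fibre with deionized water until the filtrate is below about 50 µS/cm.
2. Control the cure, which largely sets the charge. Fix reagent ratios against dry cellulose, dry the impregnated fibre to constant mass at 60 to 70 °C, and cure thin layers at 150 °C for 20 minutes. Start timing when a thermocouple in the sample reaches temperature. If you skip the wash, cure instead in a ventilated oven at 105 °C until mass loss from the decomposing urea levels off, roughly two to three days. Stop there, since further heating browns the fibre.
3. Fix the moisture before hydrolysis. HCl acts through the water on the fibres, so condition overnight at one humidity, such as 50%, and record the moisture content.
4. Standardize the acid exposure. Keep load, bed depth, temperature and time constant. Use the same gas pressure, or fresh concentrated acid for each vapour run, since it weakens with reuse.
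5. Use one workup. Rinse promptly, adjust to the same pH, and disperse at fixed concentration, volume and energy, with cooling. Measure yield after an identical centrifugation, so coarse fragments never count as product.
6. Reserve one lot of cellulose, and test each new lot alongside it.

To find the remaining variation, have two operators each cure three batches, then split and swap halves for hydrolysis and workup. Differences that follow the batch arise in phosphorylation, while those that follow the finishing operator arise later. Keep a sample from every stage, and record charge, yield and suspension absorbance at 400 nm at fixed concentration.

Without the intermediate wash, use the lowest urea loading that gives enough charge and supply a consistent excess of HCl. Expose a pinch first, and cure the rest longer if it blackens. If results still wander, try hydrolysing first, washing and then phosphorylating, which keeps the reagents out of the acid step but means handling a fine powder.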